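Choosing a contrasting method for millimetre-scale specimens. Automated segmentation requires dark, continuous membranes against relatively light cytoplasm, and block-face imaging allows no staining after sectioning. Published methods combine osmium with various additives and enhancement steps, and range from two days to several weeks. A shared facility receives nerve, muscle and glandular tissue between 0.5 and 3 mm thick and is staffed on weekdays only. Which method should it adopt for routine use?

Adopt the sequential osmium and ferrocyanide method of Hua and colleagues (2015), and slice specimens to 1 mm or less in one dimension wherever possible. Letting osmium penetrate before reducing it gives strong membrane contrast with less risk of a pale core.

After aldehyde fixation, use 2% osmium tetroxide in 0.15 M cacodylate for 90 minutes, then 2.5% buffered potassium ferrocyanide for 90 minutes with no rinse between. Follow with 1% thiocarbohydrazide for 45 minutes at 40 °C, 2% aqueous osmium for 90 minutes, and 1% uranyl acetate overnight at 4 °C and then for two hours at 50 °C. Finish with lead aspartate for two hours at 50 °C. Wash thoroughly between these later reagents and filter the fresh thiocarbohydrazide to avoid precipitate.

Start on Monday, dehydrate on Tuesday, infiltrate with hard epoxy until Friday and cure at 60 °C over the weekend. Later arrivals can wait in cold fixative for the next batch.

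When a specimen of 2 to 3 mm must stay intact, use the longer protocol of Song, Feng and Helmstaedter (2023) in full, arranging cold buffer washes to fall on weekends. Keep to its ferrocyanide timing, since several days in that bath at room temperature can remove osmium from the surface inward and may weaken the tissue. BROPA also penetrates large specimens but is too slow for routine service. Conventional rOTO, with premixed osmium and ferrocyanide, is best kept for slices of about 200 µm or less.

These methods were developed mainly on brain, so pilot each tissue. Perineurium and myelin slow penetration, so open the sheath of large nerves and try doubling the first osmium step. Fix muscle pinned at resting length, and remove gland capsules. If glycogen or secretory granules become dark enough to confuse segmentation, try a shorter lead step.

Include a spare piece of equal thickness in each batch, and compare its centre and edge in the SEM before committing to a long run.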